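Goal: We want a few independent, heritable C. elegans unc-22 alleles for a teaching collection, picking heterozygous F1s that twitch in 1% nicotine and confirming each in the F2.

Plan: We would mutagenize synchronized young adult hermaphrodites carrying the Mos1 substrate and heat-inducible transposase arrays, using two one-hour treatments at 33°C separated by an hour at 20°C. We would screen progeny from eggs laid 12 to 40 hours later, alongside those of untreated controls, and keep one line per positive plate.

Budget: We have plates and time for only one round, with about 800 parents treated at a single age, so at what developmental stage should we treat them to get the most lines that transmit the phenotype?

An insertion gives us a line only if it arises in a germ cell that becomes a gamete used during our collection window. In a young adult, sperm are already made and are unlikely to respond to heat by producing transposase, so our useful targets are the oocyte precursors. Many are in meiotic prophase, and we expect them to be fertilized over the following day or two. Collecting at 12 to 40 hours suits those cells and skips the embryos that were already in the uterus during the heat.

Treating larvae sounds attractive because an insertion in a dividing germ cell could be copied into several eggs. Those would all be the same allele, however, and we keep only one line per plate. Younger larvae also offer fewer germ nuclei, and we cannot assume they would induce transposase as well. Treating L4s would put the heat on sperm production, risking smaller broods, and would shift egg laying relative to our window. Older adults would be running short of sperm by the time we collected.

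Transposition in a parent's muscle cannot be inherited, so it will not mislead a screen of F1s. An F1 might twitch for a reason it cannot transmit, but the F2 test removes it, and the untreated controls show us the background. An insertion could also leave again in animals that inherit the transposase array, though we expect that to be rare without further heat shock. Nicotine lets us see loss of one unc-22 copy, so hitting only the maternal chromosome is enough.

Our real uncertainty is yield. Mos1 is a much weaker mutagen than EMS, and although unc-22 is a very large target, insertions in its introns may be spliced away without causing twitching. We should expect a small number of lines, with some chance of none, but nothing here suggests that another age would improve the odds.

We are fairly confident in the stage, so we should treat all 800 as young adults and run the heat shocks, collection and confirmation as planned.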